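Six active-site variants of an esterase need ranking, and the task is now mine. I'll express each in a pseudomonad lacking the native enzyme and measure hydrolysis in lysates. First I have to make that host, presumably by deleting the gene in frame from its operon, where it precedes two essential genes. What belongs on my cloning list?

Every ranking depends on that host. Genes placed like mine can be dispensable yet resist in-frame deletion, while accepting a co-oriented resistance cassette. Only informal observations of P. aeruginosa lbcA support this, but a second construct is cheap insurance against wrongly declaring my esterase essential.

I'll clone both designs, resolve them without antibiotic, and check about 50 segregants each by PCR. An in-frame mutant gets used after a downstream expression check. Without one, I'll try the retained cassette, complementing with the wild-type esterase gene alone before comparing variants.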